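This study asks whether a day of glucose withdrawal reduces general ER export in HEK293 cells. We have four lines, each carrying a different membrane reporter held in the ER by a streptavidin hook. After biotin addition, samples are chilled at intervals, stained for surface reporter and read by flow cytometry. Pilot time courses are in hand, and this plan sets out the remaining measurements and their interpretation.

The four reporters will count as one line of evidence. They share biotin uptake and unhooking, so impaired release could delay them all with export intact.

We will add a membrane reporter retained by mutant FKBP aggregation and released with 50 µM synthetic FKBP ligand. Both triggers will be delivered in the sample's own medium. We will also image ERGIC-53, SNAP-tagged at its native locus, which requires no release. The initial brightening rate of new peripheral puncta will serve as a proxy for export, since this protein recycles.

Every assay will cover 0, 2 and 24 hours of withdrawal in three independent experiments. The 2-hour arm checks sensitivity to slowing. Other cargoes can recover while hooked reporters remain late, although we cannot assume that here.

We will report treated-to-fed rate ratios and confidence intervals by assay. A general defect will require slowing with both triggers and the endogenous cargo. Because surface arrival includes later transport, we will check delays by imaging Golgi arrival. Slowing confined to hooked reporters will be reported as cargo- or assay-specific.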